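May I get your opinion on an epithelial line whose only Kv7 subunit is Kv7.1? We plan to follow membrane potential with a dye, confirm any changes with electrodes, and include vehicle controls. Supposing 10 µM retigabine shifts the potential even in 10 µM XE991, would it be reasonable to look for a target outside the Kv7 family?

Responses like that arise when an opener either boosts incompletely blocked channels or acts somewhere else. The former happens with cloned Kv7.3/Kv7.5, though not every lab gets the same result, so cells with retigabine-sensitive subunits call for current recordings in vehicle, settled block and both drugs.

Your line has only Kv7.1, which retigabine does not activate. However much current XE991 leaves, retigabine cannot rescue it, and measuring the depth of block would not change your interpretation. If the shift appears, go ahead and look outside the family.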